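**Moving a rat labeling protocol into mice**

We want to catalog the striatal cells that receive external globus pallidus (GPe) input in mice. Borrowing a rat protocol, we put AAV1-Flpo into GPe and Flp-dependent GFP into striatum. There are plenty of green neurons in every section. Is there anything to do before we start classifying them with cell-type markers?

**Best answer**

Transsynaptically labeled cells should follow the incoming terminals, while cells that picked up AAV1 through their own axons should resemble retrograde tracer labeling. Fluorescence alone cannot separate them. In rats, 7 × 10^12 vg/mL appears to label mostly recipients despite the heavy return pathway, but findings differ across labs, so test your mice. Map GPe boutons and, separately, cells labeled by FluoroGold from GPe. Compare their matrix/(matrix + striosome) fractions with GFP's, using equal areas. GFP shifting strongly toward the boutons supports anterograde spread. If both references match each other, the test is uninformative.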